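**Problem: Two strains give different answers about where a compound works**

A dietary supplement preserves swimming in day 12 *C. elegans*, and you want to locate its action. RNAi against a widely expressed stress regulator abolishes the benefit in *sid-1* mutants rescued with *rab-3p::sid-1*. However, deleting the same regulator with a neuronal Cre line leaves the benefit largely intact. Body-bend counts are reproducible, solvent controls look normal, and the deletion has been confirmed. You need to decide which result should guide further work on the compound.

**Possible cause.** The RNAi strain may no longer be neuron-specific when you score it. The *rab-3* promoter can drive transgenes in the gut starting near the fifth adult day, which would allow a week of intestinal knockdown before the swimming test. Reading the RNAi result as neuronal would then misplace the requirement. This behavior is documented in only a handful of lines, and its effect on swimming is unknown, so confirm it in your animals.

**What to do.**

1. Follow a *rab-3* fluorescent reporter through adult days 1, 5, 10 and 12, with and without supplement. Look for posterior gut signal above the autofluorescence of equally old nontransgenic worms.
2. Check the assay strain for RNAi responses in intestine (*elt-2*), hypodermis (*bli-3*) and muscle (*unc-112*), running RNAi-competent and unrescued controls in parallel. Do this even if the images are clean, because silencing can occur without visible fluorescence.
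3. Give priority to a functional test in old animals. Introduce a reporter expressed in neurons and other tissues, feed RNAi against it, and measure the loss of signal in each tissue on day 12. Normal larval development does not exclude a leak that opens in adulthood.
4. Repeat these tests and the swimming assay in unrescued *sid-1* mutants, which may have residual gut silencing. Target RNAi should leave their response to the supplement intact. Passing this control does not rule out leakage from a transgene they do not carry.
5. Target the regulator in the gut using *nhx-2p::rde-1* in an *rde-1* mutant. If the benefit disappears, intestinal silencing could explain the disagreement, although some neuronal role remains possible. If it survives verified knockdown, neurons become more likely, and you should check whether Cre missed the relevant cells.

**What to report.** Until specificity is established at the scoring age, state that the benefit requires the regulator in cells expressing the rescue construct, which could mean neurons, intestine or both. Apply the same caution to lifespan results from this strain.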